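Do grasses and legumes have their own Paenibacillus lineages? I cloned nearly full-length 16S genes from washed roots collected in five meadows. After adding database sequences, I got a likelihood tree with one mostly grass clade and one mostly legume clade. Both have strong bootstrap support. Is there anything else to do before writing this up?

**Best answer:** Yes, check whether those clades are gene copy types. Paenibacillus genomes can contain differing 16S copies, and uneven sampling of them could imitate host preference.

Put every copy from several complete genomes into your tree. If each genome stays together, no filtering is needed. If one straddles both clades, their separation does not demonstrate different bacteria.

In that case, find alignment blocks that repeatedly distinguish copies within strains. Sort your clones and the database sequences by those blocks, omit unclear ones, and record losses per plant group. Realign one type at a time with outgroups.

Either way, compare likelihood and parsimony trees, using 1,000 bootstraps apiece, with a converged Bayesian tree. Write up only host-associated clades present in all three, favoring those from multiple meadows.

For scale, keeping the main type in Endozoicomonas can cost about a third of the sequences and still leave methods disputing about two-thirds of splits. I would not assume those figures for root bacteria, so check both in your data.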